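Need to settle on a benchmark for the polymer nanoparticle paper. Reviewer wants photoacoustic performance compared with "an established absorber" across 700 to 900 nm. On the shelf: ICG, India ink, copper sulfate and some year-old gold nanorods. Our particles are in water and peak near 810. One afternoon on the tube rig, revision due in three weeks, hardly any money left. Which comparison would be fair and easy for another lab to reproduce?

I'd use India ink, matched to your particles' absorbance at 810 nm. It is established, photostable and absorbs smoothly across 700 to 900 nm, and another lab can reproduce it from the absorbance alone. Dilute ink also shares water's thermal properties, which keeps the comparison fair.

Prepare both in water at absorbances of about 0.25, 0.5 and 1 per cm, and record their spectra. Using one fixed tube, run water, particles and then ink, since ink stains. Sweep in 10 nm steps with three fills each and identical settings, correcting for pulse energy. Report both photoacoustic spectra and the ratio of the slopes of signal against absorbance at 810 nm, along with ink brand, fluence and temperature. Include your particles' signal per unit mass, and note that scattering contributes to measured absorbance.

Add freshly made ICG if the paper claims an advantage over clinical agents, ideally with a short bleaching comparison. It is a weaker main benchmark because its spectrum changes with concentration and it absorbs little beyond 850 nm. In water it also sticks to PTFE tubing, which can redshift its spectrum. Give it a fresh tube, and before trusting the comparison, check that it matches its cuvette spectrum and doesn't form a ring where ink gives a filled disc.

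Copper sulfate is very stable, but the concentrations needed alter the solution's thermal expansion and inflate its signal. Skip the nanorods, which may have aged and can reshape under pulsing. One sentence to the reviewer citing ink's stability and full spectral coverage should justify the choice.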